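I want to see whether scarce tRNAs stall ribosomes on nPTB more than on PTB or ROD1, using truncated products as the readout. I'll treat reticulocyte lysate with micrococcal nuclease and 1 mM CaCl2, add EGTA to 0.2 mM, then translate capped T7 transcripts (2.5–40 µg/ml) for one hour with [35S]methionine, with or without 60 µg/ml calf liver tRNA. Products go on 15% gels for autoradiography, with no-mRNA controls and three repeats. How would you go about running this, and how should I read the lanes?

The obvious reading would be that short bands which are stronger for nPTB than for PTB or ROD1, and which give way to full-length protein with added tRNA, mark ribosomes waiting at rare codons. But a cut mRNA also gives short products, so could a nuclease be active during translation?

Background ribonuclease in reticulocyte lysate is usually low, but you are adding micrococcal nuclease, and switching it off depends on removing its calcium. EGTA binds calcium one to one, so 0.2 mM against 1 mM leaves roughly 0.8 mM unchelated. That is plenty to keep the enzyme cutting your transcripts throughout the hour.

I'd expect little full-length protein from any construct, with faint fragments, smears or nearly blank lanes. The transcripts differ in sequence, so they needn't break down alike. Calf liver tRNA could even mimic a rescue by competing for the nuclease. Neither the no-mRNA controls nor the repeats would separate this from stalling.

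I'd stop the digestion with 2 mM EGTA before adding any RNA, confirm that a control message gives clean full-length protein, and check that each transcript is still intact after incubation. Then compare the full-length fraction across your mRNA titration, with and without tRNA, allowing for methionine content. Short nPTB bands that tRNA relieves would then support stalling.

With only 0.2 mM EGTA, though, degradation wins, and the lanes can't be read as evidence of tRNA shortage.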